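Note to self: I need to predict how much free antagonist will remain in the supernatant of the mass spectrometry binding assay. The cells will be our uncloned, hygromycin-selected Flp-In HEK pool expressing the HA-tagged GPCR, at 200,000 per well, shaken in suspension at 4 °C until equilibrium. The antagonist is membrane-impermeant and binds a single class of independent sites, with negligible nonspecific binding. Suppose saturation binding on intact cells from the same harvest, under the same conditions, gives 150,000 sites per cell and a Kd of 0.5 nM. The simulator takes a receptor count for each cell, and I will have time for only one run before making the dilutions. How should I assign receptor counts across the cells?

The quantity you need is the free concentration in a shared supernatant, so begin with how much antagonist the well can bind. Multiplying 200,000 cells by 150,000 sites gives thirty billion sites, or about 50 femtomoles. In 100 microliters, for example, that is 0.5 nM, equal to the Kd, so depletion would be substantial.

An uncloned pool may contain bright, dim and silent cells, even with Flp-In integration. Would it remove a different amount from a uniform population with the same mean? At equilibrium, every site sees the same free concentration and has the same chance of being occupied. Each cell therefore binds in direct proportion to its receptor count, and adding over cells leaves only the total. The spread drops out.

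Very rich cells might recapture departing ligand more often, but that changes the approach to equilibrium without changing its position, and shaking keeps the liquid mixed. Silent cells need no correction, because the measured average already includes them.

Next, consider whether that average describes the receptors available in your assay. A count from lysate could include internal receptors that this antagonist cannot reach. Yours comes from binding to intact cells of the same harvest under the same conditions, so accessibility and affinity should carry over. The cold should suppress trafficking, and nonspecific binding is negligible. Building a distribution from HA staining would add work without changing the prediction.

Assign every cell 150,000 receptors and use your one run with a Kd of 0.5 nM and the actual well volume. Just confirm beforehand that the simulator subtracts bound antagonist from the total instead of holding the free concentration fixed. With 0.5 nM added in 100 microliters, the mass balance leaves about 0.31 nM free. Given the conditions you describe, I am very sure that uniform counts are sufficient, and the prediction should be as good as your measurements of cell number, sites and affinity.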